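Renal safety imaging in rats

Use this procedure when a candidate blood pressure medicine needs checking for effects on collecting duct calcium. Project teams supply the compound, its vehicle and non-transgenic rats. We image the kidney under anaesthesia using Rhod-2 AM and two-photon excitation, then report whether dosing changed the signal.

1. Infuse 100–200 µM dye by micropuncture into distal tubules or adjoining interstitium. Subcapsular dosing mainly labels proximal tubules, even with transport inhibitors, and risks false reassurance.
2. Wait 30 minutes, then confirm flow and duct staining above uninjected tissue. This check matters because the supporting evidence is limited to mouse images.
3. Film equal periods before and after dosing at 1 Hz. Natural surges to roughly triple resting fluorescence can mimic a side effect.
4. Judge each rat's change in average fluorescence and surge frequency against vehicle controls, since isolated surges prove nothing.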